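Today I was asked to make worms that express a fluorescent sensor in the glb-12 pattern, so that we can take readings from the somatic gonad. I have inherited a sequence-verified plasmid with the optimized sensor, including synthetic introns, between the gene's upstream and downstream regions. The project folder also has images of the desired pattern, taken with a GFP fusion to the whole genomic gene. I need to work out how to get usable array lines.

The reference images came from the whole genomic gene, whereas my plasmid keeps only its flanks. That means the native introns are gone, and the glb-12 flanks do not drive somatic gonad expression without them. The synthetic introns should help general expression, but they will not replace tissue-specific regulatory elements. I could spend weeks establishing marker-positive lines with no signal where I need it.

I can supply the introns separately and avoid recloning. Injected molecules join into an array, which presumably places intronic enhancers close to the promoter.

1. I will amplify three short products from genomic DNA and purify them. They will span intron 1, introns 2 and 3 together, and intron 4. The responsible intron has not been identified, so I want all three products.
2. I will combine each fragment at 2–6 ng/µL with the sensor construct at 50 ng/µL and myo-2p::mCherry at 2.5 ng/µL. Any carrier calculation must include the fragments. The approach has worked with linear PCR constructs, so I will amplify the cassette from the plasmid for injection.
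3. I will prepare a second mix without fragments. Their effect has never been quantified, and I want to see what they contribute in my hands.
4. I will image at least ten animals from several lines, comparing them with the fragment-free lines and the full genomic reporter. Only fluorescence in the somatic gonad counts as success.
5. I will take readings only from animals with clear expression in that tissue, because even a good array is mosaic.
6. I will add the same fragments to every later construct that has these flanks but lacks the native introns. Enzyme and RNAi-resistant rescue constructs go in at 25 ng/µL. Without fragments, I might mistake an unexpressed protein for an inactive one.

If we move to single-copy insertion, I will have to build the introns into the inserted construct.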